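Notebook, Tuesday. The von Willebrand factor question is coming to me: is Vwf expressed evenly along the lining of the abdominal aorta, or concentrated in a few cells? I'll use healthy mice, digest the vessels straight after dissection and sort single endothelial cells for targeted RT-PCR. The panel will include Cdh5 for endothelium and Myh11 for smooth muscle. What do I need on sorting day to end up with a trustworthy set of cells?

Each reading will come from a cell digested off a muscular wall, and in fresh mouse aortic endothelium this assay gives faint Myh11 throughout. Whether the cells make it or pick it up is open. Demanding zero Myh11 would cost me all of them.

So I need smooth muscle from that same digest, plotted alongside. If the Myh11 levels separate cleanly, I'll cut in the gap and keep Cdh5-positive cells with little or none. They go into the Vwf analysis provided they express endothelial Gpr116 and Eltd1, with the muscle genes Lgr6 and Mrgprf low or absent.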